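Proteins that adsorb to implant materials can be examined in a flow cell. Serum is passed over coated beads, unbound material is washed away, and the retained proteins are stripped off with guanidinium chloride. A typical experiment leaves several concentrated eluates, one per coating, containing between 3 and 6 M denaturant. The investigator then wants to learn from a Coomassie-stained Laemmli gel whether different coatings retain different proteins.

Guanidinium precipitates dodecyl sulfate and disrupts an ordinary run, yet prior cleanup is often avoidable. Dilute all eluates to the same concentration, about 3 M, add a quarter volume of 5× Laemmli buffer, boil, and load. Apply 80 V until the wells contain precipitate and the dye has entered the stacking gel. With the power off, flush the wells and replace the running buffer, then continue normally. Enough protein enters to give resolved bands. Because recovery remains uncertain, check known proteins with and without guanidinium in distant lanes.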